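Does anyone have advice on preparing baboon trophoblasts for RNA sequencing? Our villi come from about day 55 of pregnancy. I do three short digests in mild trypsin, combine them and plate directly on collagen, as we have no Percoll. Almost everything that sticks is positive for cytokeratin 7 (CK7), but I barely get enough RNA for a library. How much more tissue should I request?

Before requesting more, try continuing with the tissue you normally throw away. In rhesus villi of that age, digests 4–8 can provide many more trophoblasts than digests 1–3, at about double the purity. Scaling up your present harvest might just collect more of the wrong fraction.

Pilot this at 37 °C: 0.1% trypsin for 10 minutes, 0.2% for 10 minutes, both unshaken, then six shaken half-hour digests at 0.2%. Add serum to 10% to each supernatant, then pellet, filter and plate each separately.

The next day, add vimentin and a nuclear dye to your CK7 stain. Early harvests can be full of double-positive cells of unknown identity, which would muddy your expression profiles while passing your current check. Count only CK7-positive, vimentin-negative cells, divide by all nuclei, and favor abundant, well-attached fractions scoring 90% or better.

I cannot promise the same window in baboons, since even the rhesus evidence is slim. Also, the low stromal carryover in late rhesus digests may depend partly on Percoll. Collect the late rounds anyway, measure their purity, and finish when vimentin-only cells rise or yield tails off.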